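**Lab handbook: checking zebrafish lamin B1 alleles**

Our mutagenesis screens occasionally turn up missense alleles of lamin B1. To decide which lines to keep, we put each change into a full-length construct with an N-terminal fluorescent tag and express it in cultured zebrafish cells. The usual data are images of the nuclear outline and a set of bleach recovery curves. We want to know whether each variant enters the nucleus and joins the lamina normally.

Test every allele and the wild type both with and without farnesylation before retiring a line as normal.

1. **Make a second version of each construct with serine replacing the CaaX cysteine.** This matters most. Membrane attachment alone can produce a sharp outline and sluggish recovery, so one lipid can fool both measurements.
2. **Compare variant with wild type within each version, in one cell line at matched brightness.** Otherwise, the weaker rim caused by anchor loss gets blamed on the allele.
3. **Score roughly 200 cells per construct at 24 and 48 hours.** Lamin takes time to accumulate in nuclei.
4. **Keep bleaching results from the rim, nucleoplasm and cytoplasm apart.** Pooling confuses a change in location with a change in mobility.
5. **Keep lines whose variants fail only when unanchored.** The lipid may be compensating for a real defect, which deserves an assembly assay with purified protein.
6. **Record negatives as "no defect detected."** The cells' own lamins may support a faulty variant.

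This precaution rests on scant fly evidence. The paired constructs will show whether it matters for your fish allele.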